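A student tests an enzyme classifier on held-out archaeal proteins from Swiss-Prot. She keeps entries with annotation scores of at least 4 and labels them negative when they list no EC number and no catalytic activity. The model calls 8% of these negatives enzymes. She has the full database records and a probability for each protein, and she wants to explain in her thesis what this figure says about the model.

Negative sets like hers arise by subtraction: whatever lacks two annotations is kept, including enzymes whose activity is described elsewhere in the record.

**1. Why might 8% overstate the error?**

The apparent rate is (1 − c)f + cs, where c is the enzyme share of the negatives, s is the fraction of those flagged, and f is the true rate. If c were 10% and s were 50%, f would be about 3.3%. Test recall cannot supply s, because training on similar mislabels may suppress detection.

**2. What should she do first?**

She should grade all negatives without seeing predictions, using up-to-date records. After screening for pseudoenzymes, inhibitors and noncatalytic subunits, she assigns "enzyme" for explicit EC, reaction or catalytic Gene Ontology annotations, "likely enzyme" for name or family evidence, "nonenzyme" for a recognized noncatalytic role without catalytic evidence, and otherwise "uncertain."

**3. What belongs in the thesis?**

She should give each grade's size, mean probability and fraction flagged. Calls concentrated in the enzyme grades suggest mislabeling without proving activity. Beside the 8%, she should report the nonenzyme rate with and without uncertain proteins.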